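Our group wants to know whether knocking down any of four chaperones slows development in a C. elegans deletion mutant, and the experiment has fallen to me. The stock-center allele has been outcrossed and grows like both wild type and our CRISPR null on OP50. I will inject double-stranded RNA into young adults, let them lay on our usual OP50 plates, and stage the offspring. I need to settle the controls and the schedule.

A growth baseline holds for the food on which it was measured. Moving to HT115 can expose a background mutation nearly silent on OP50, such as RB2355's copper-importer lesion, even without RNAi. Feeding experiments therefore need outcrossed lines checked against an independent allele on pure HT115, since 1% OP50 can hide trouble.

My RNA goes in by needle, and the worms eat OP50 throughout, so our baseline applies. I'll begin staging around two days after laying at 20°C, compare with control-injected animals of the same genotype, and confirm effects in the CRISPR null.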